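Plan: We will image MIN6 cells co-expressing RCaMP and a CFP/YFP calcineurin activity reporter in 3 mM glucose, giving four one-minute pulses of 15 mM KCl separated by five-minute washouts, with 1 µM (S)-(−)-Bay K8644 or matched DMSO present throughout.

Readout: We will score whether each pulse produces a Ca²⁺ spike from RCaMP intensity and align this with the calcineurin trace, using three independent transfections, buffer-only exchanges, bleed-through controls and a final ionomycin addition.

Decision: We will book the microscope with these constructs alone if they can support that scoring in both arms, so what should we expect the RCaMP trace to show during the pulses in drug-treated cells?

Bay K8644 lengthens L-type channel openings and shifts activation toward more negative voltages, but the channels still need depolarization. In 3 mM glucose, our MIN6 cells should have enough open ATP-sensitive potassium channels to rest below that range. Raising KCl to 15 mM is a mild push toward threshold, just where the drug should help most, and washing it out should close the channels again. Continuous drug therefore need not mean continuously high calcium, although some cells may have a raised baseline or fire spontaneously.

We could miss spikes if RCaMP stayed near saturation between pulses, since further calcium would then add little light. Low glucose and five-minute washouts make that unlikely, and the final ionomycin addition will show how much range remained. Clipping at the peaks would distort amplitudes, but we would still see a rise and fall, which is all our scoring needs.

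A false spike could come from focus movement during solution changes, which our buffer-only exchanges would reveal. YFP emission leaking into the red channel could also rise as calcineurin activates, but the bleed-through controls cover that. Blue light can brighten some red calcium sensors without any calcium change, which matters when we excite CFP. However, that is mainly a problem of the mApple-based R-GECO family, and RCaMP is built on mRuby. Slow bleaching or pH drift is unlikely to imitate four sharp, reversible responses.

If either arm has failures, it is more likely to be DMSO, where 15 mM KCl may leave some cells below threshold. We would record those cells as having no detectable spike, since a response to ionomycin shows that the sensor works without showing that it can see a small rise. Could that detection limit undermine the comparison? It would be a real worry with a drug that weakened calcium entry, because spikes might shrink out of RCaMP's range and look abolished. Our enantiomer is the channel agonist, however, so it should move responses further above that limit. The DMSO arm is ordinary KCl stimulation of MIN6 cells, which RCaMP should follow well even if a few cells stay quiet.

In drug-treated cells, we should expect four distinct RCaMP rises, each locked to its pulse, at least as large as with DMSO and falling toward baseline during washout. The calcineurin trace may lag or build across pulses, since that reporter must be rephosphorylated to reset. We are less sure of the size of the enhancement than of the pattern, but scoring needs only the pattern. We can book the microscope with these constructs alone.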